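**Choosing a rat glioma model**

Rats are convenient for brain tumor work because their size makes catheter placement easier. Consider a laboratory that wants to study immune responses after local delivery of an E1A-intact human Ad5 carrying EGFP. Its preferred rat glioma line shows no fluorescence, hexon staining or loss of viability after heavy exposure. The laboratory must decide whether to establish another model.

Test for E1A before replacing the line. Infection can halt after early gene expression, leaving all three assays negative. Mouse tumor cells in this state can still increase MHC I and CD80 and respond to treatment in vivo.

Blot for E1A 24 and 48 hours after doses up to 1,000 PFU per cell, including uninfected, immediately washed and permissive human controls. Retain the line if new E1A appears, and reject it only if the top dose is negative with working controls. The evidence comes from one mouse model, so verify both surface markers and tumor response in rats.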